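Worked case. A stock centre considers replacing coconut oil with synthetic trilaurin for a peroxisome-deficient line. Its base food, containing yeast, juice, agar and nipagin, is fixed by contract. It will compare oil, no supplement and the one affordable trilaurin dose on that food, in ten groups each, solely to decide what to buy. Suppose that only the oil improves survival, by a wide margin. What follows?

An additive that burdens a weakened system can cancel one supplement's benefit while sparing another's. Nipagin can do so with synthetic fats in these flies, possibly through combined mitochondrial stress, and it may well be doing so here.

That interaction misleads when failure on one food is taken to mean that the compound is inactive. The centre, however, is asking only what works on a food that it cannot change. Any masking in the test will also be present in daily use, so it belongs in the answer. Even complete rescue on preservative-free food would leave the purchase unchanged.

The three planned diets are therefore enough. The centre should conclude that this dose of trilaurin is no substitute on its food, and continue buying coconut oil.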